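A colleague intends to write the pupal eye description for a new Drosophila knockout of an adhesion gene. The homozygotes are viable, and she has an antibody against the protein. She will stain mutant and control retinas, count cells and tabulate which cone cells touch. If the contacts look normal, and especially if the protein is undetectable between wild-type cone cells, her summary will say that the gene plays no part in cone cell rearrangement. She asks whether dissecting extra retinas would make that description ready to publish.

Each entry in her table is the outcome of an exchange in which the anterior and posterior cone cells part and the polar and equatorial cells meet, enclosed by two primary pigment cells. In a homozygote, all six lack the protein. Extra retinas will never supply a cluster where mutant and normal cells touch.

That omission matters in this tissue. Animals mutant throughout for Roughest appear to make the exchange normally, but a sizeable minority of clusters fail when only the meeting pair lacks it, and most fail when both primary pigment cells do. Its partner Hibris can be knocked down in all four cone cells with little consequence, whereas knockdown in just the parting cells blocks some exchanges. Neither protein is detectable between cone cells, so her staining would not exclude a role either.

Why should losing less do more harm? Junctions may compete through relative adhesion, which even loss would leave balanced, or patchy loss might upset Notch signaling between neighbors. Both are only possibilities, and she needs the same experiment whichever, if either, is correct.

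1. Generate marked clones homozygous for the knockout allele.
2. Use retinas in which the wild-type clusters have completed their exchange.
3. For every cluster, note the contacts and the genotype of all six cells.
4. Sort by which pairs contain mutant cells (parting, meeting or enclosing) and whether one or both members are mutant.
5. Work out the defective fraction in each class separately. This is the step to protect, because a single figure for all mosaics would bury the sensitive classes among unaffected ones.
6. Set each mixed class against clusters with six mutant cells. An excess of failures reveals an effect hidden in the full knockout.

She should keep the homozygote data as a description of that genotype and score the clones before writing her sentence about the gene's role.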